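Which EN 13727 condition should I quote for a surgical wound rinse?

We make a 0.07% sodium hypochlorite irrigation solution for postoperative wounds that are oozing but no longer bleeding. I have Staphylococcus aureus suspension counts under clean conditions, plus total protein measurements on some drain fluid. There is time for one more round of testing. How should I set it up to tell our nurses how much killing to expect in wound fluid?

Most people would reach for the dirty load, because its protein content resembles exudate's. However, albumin plus erythrocytes can understate a rinse like yours by a couple of logs, while the clean load can flatter it by three or more. Composition matters more than total protein, probably because exudate's peptides consume chlorine readily and red cells quench it excessively.

Supply peptides through the inoculum. Replace the usual diluent with sterile broth (15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride, pH 7.2). Hold 1 mL of this suspension with 1 mL of 3 g/L bovine serum albumin for two minutes, then add 8 mL of rinse. You end up with 2 g/L peptone and 0.3 g/L albumin. Neutralize aliquots after 1, 5 and 15 minutes, and quote these results beside both standard conditions.

This approximates acute exudate much better, though validation is limited. Check it by pooling, centrifuging and sterile-filtering your drain fluid, then using 1 mL instead of albumin, with cells in ordinary diluent. Tell the nurses that the figures do not cover undiluted exudate, bleeding or biofilm.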